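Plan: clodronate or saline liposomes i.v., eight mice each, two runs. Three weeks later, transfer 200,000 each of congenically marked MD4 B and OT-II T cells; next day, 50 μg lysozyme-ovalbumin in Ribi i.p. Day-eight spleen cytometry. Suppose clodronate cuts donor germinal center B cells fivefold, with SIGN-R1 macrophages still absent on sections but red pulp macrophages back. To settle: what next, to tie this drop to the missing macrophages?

The return of red pulp macrophages narrows the candidates, but so far the missing SIGN-R1 cells only correlate with the drop. Clodronate could have left some other lasting change in the spleen.

Could the effect be peculiar to MD4 and OT-II cells? Their fixed receptors and high precursor numbers might influence its size, but both groups received the same cells, so they cannot create a fivefold difference by themselves. Whether polyclonal responses behave alike is a later question. Keeping this system lets me compare the next result directly with this one.

What I need is an independent, more selective way to remove the same macrophages. Next, I'll repeat the transfer and immunization in mice expressing the diphtheria toxin receptor from the SIGN-R1 locus, giving toxin to both them and receptor-negative littermates, with a carrier group left untreated. Sections will confirm SIGN-R1 cell loss with CD169 macrophages and marginal zone B cells preserved. A similar fall confined to toxin-treated carriers would tie the drop to the missing macrophages.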